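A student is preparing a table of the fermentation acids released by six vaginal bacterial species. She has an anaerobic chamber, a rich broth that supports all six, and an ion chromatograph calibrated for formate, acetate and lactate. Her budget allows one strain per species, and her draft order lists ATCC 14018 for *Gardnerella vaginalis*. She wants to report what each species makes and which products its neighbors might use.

A table made from this order would wrongly suggest that *G. vaginalis* makes no formate. ATCC 14018, the type strain, has a premature stop codon in its pyruvate formate-lyase gene and secretes none detectably. UPII 315-A secretes formate, as other *Gardnerella* do, and an *Eggerthella*-like vaginal anaerobe can consume it. The student should start with UPII 315-A and vet all six representatives as follows.

1. List the necessary enzymes. Formate requires pyruvate formate-lyase and its activating enzyme, lactate requires lactate dehydrogenase, and acetate commonly involves phosphate acetyltransferase and acetate kinase.
2. Compare genomes within each species to learn which genes are typical.
3. Inspect each candidate's own reading frames for early stops, frameshifts and truncations. This step matters most, because broken genes still give convincing homology hits.
4. Choose a correctly identified strain with intact pathways and measured secretion. Let type status decide only a tie.
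5. Grow triplicate anaerobic cultures for about 48 hours. Calculate net secretion as the culture concentration minus that in matched uninoculated broth.
6. If formate is low, try roughly 10 and 100 mM pyruvate, recording growth because some isolates are inhibited.
7. Confirm the source with 1 mM sodium hypophosphite, which inhibits pyruvate formate-lyase. Expect a producer to lose most of its formate but little growth.

To test use by neighbors, include a recipient encoding formate dehydrogenase. Compare formate and pH in inoculated and mock-inoculated sterile spent medium, allowing slow growers about five days. Assess benefit separately by viable counts with and without 20 mM formate.

The stop codon is the likely but unproven cause of the defect, and its effects on other acids are unsettled. Evidence comes from few isolates in rich media, so label each row by strain and test more strains before quoting species-wide yields.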